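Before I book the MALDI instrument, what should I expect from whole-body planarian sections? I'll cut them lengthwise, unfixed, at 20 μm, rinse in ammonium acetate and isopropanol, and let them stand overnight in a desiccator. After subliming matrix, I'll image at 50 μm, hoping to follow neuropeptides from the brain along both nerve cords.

Your overnight step asks a very soft structure to withstand liquid drying out of it. The liquid's surface pulls on the fine spaces it is leaving, with a force that patience does nothing to reduce. That is probably why these sections crack in a desiccator, just as under nitrogen. Expect fractured anatomy, even at 50 μm, with cords that may seem to stop and restart.

You will do better by going directly from isopropanol into supercritical CO₂ drying. The evidence is qualitative, but cracking is much reduced and neuropeptides remain detectable where they belong. Book a critical point dryer as well, and keep the sections covered with isopropanol as you load it. Purge with liquid CO₂ for 4 min, spend 4 min above 1200 psi and 31 °C, and let the pressure down slowly, keeping the chamber warm so that no liquid condenses.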